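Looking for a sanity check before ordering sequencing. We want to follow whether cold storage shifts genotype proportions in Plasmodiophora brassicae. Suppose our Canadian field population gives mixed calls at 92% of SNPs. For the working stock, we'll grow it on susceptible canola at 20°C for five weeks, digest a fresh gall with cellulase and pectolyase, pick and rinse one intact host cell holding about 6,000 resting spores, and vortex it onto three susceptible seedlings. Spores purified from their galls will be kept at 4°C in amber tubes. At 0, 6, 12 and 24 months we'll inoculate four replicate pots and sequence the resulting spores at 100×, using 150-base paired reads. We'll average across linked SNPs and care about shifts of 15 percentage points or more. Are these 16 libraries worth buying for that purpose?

Let's start with whether we could see a 15 point shift. At 100×, a SNP at 50% frequency has a read-sampling error of about five points, and averaging linked SNPs covered by different reads reduces that considerably. Four pots let us estimate the variation added by infection, so depth is not the obvious weakness. DNA from dead spores could hide selective mortality, but we sequence their progeny after passage through plants, which largely avoids that. We will be measuring the ability to survive and reproduce, a sensible meaning of storage fitness.

Allele frequencies can only move, however, if the stored spores differ genetically. The 92% mixed calls describe the field population, while our stock descends from one host cell. Its 6,000 spores are not 6,000 independent draws from the field, because they formed by multiplication inside that cell, from perhaps one or a few founders. A cell could hold several genotypes, so we cannot declare the stock clonal, but nothing here establishes that it is usefully mixed. Growing it on three seedlings will not restore anything that was left behind.

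If one genotype dominates, we could get flat frequencies for two years, exactly as we would if storage had no selective effect. Even a few persistent mixed calls would not reassure us, since collapsed repeats can produce those in a clone. More depth would solve neither problem, and picking one cell offers little benefit when the aim is to follow a mixture.

I'm confident we should not order all 16 on the present design. We should make the stock from many pooled galls of the field population, then buy only the four time-zero libraries. If they show reproducible intermediate frequencies at well-mapped, single-copy SNPs, with pot variation comfortably below 15 points, we buy the remaining twelve.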